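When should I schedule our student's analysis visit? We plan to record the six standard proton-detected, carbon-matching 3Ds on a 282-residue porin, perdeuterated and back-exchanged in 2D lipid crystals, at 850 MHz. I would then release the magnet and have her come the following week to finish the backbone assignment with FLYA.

Her timetable assumes that hundreds of fragments will fit together in just one way. When fragments are identified by a signature that others can share, competing arrangements survive however long the computer runs.

Your signatures are amide peaks, and your joins are carbon shifts. Probably because both overlap at this size, she could find only about a quarter of the porin assigned, even with beautiful lines, and have no magnet available.

Schedule her after eight spectra instead. Record (H)CANH first and use short trials to estimate the time for one extra pair: the 4D CO/CA pair if sensitivity allows, or the 3D nitrogen-linking pair. On limited evidence, either roughly doubles coverage and further spectra add little. Reserve that time now, and make her visit long enough to check the automated stretches and extend manually from about half the sequence.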